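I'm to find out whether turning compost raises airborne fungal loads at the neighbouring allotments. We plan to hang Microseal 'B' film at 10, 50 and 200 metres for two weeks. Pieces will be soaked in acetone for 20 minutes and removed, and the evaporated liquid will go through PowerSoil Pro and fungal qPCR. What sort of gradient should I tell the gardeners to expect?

Following a spore through this plan, I notice that the thing that catches it never reaches the extraction. I would be measuring only what makes it through a handover from surface to liquid to residue. Any assay arranged like that reports the catch multiplied by the recovery, and if recovery is close to zero, rich and poor samples look alike.

Here the handover is the acetone soak, and for fungal spores on adhesive PCR film it can cost the entire qPCR signal. The reason is unknown. Spores might stay stuck, residue might be lost in transfer, or dissolved glue might upset the purification. So I could well get no amplification at any distance, and reassure the gardeners about air that is full of spores.

To have a chance of seeing a gradient, I need to bead-beat the film itself. That recovers about as much DNA as pipetting the spores straight in, provided the adhesive survives, which that of Microseal 'B' does. I'll fold each 3 × 1 cm piece loosely, with only the edges touching, into a bead tube with 800 µL of lysis buffer. It gets two sets of three 45-second cycles at 4.5 m/s, with ice after each set. Before hanging anything, I'll dry a tenfold spore series onto film overnight and extract it beside identical aliquots without film. The ratio of copies should be near one.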